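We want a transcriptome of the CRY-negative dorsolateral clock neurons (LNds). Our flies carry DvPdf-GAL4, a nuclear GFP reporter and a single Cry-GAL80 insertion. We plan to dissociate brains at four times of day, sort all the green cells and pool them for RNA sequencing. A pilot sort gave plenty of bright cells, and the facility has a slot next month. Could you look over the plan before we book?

Your single Cry-GAL80 copy leaves PDF-positive s-LNvs green despite their CRY, so they would contaminate the pool. GAL80 must bind GAL4, and probably runs short there. It removes the fifth s-LNv and CRY-positive LNd, while CRY-negative LNds apparently remain.

Add Pdf-GAL80, which blocks this driver in PDF neurons. Before booking, image that genotype beside siblings without GAL80, co-staining for PDF and CRY and using membrane GFP to reveal projections. Evidence for your target cells' retention is thin, so sort only once they are visibly green and the PDF cells are dark.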